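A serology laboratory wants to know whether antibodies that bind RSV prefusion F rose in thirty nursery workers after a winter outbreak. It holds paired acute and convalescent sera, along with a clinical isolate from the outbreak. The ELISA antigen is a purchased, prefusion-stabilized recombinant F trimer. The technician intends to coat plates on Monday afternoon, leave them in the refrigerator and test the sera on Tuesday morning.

Most people would begin with the standard overnight coat at 4 °C, and here that is the right choice.

Refrigeration becomes a concern when the antigen is unfixed virus from an RSV clinical isolate. Many isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose much of its prefusion signal in a day while total F looks normal. Such virions should be coated briefly at about 20 °C unless they are known to tolerate cold. In this assay, however, the outbreak isolate never touches the plate. The wells receive a purified protein engineered to hold its prefusion shape, so the usual procedure applies, subject to the supplier's instructions.

1. Dilute the protein to 1 µg/mL in PBS and add 100 µL to each well of a high-binding plate. Leave some wells without antigen to measure background.
2. Seal the plate and keep it overnight at 4 °C.
3. Wash three times with PBS containing 0.05% Tween 20, then block with 200 µL of 3% BSA in PBS for one hour at room temperature.
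4. Add duplicate serial dilutions of serum, keeping each worker's pair on the same plate. Include a reference serum and a prefusion-specific antibody such as AM22 as routine controls.
5. Incubate for one hour, wash, and add peroxidase-conjugated anti-human IgG for another hour.
6. Wash again, develop with TMB, stop with acid and read at 450 nm.
7. Subtract background, interpolate each titer at a common absorbance threshold, and divide the convalescent titer by the acute titer. A fourfold rise is the conventional criterion for a response.

These titers include all IgG that binds the prefusion protein, including antibodies to sites shared with postfusion F. That is what the laboratory asked for, and the technician can coat on Monday as planned.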